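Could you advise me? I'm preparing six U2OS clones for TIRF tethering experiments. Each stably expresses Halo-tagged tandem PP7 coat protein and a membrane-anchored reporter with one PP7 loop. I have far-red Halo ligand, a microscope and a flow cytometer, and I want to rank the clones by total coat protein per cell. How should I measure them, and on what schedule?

With a binding protein, I first ask whether the quantity could change between looks. Things that clear quickly escape late sampling, much as an antibiotic's mark on fish-tank water bacteria fades after dosing, possibly through water exchange.

That matters when the answer depends on the short-lived state. Your protein visits a loop for only about 3.6 s before leaving it free for another, so widely spaced frames would distort a dwell measurement.

You want the total per cell, though. A molecule that leaves the RNA remains in the cell with its dye covalently attached, and counts just the same. Label all six clones identically with saturating ligand, wash, and take one flow cytometry reading each. Subtract the background from similarly stained parental cells and rank the medians.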